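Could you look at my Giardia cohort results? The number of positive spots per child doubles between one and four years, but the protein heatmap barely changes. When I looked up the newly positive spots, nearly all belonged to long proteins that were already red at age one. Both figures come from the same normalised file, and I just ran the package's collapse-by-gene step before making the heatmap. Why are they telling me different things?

The collapse step is probably hiding the change. Long proteins are usually printed as several fragments, so your spot count measures how many fragments a child recognises. Collapsing by gene reduces those to one value per protein. If the package keeps the maximum, a protein whose brightest fragment has plateaued or saturated by age one stays equally red however many others become positive. That would fit your pattern, and suggests children are recognising more regions of the same proteins as they get older.

Check the function's default, then plot every fragment of a few long proteins in positional order, by age, within each child. You should see one fragment bright throughout and its neighbours coming up later. Inspect its raw intensities for saturation. If the function uses a mean or median, a few modest gains could also be hidden. If the collapsed values do rise, the heatmap's colour scale is probably capped too low, so widen it.

If a flat top fragment is masking the others, redraw the heatmap using each protein's mean log signal, with the same fragments at every age. Include the bright one, since it may carry the strongest real response. Averaging only reduces the masking, so if a protein still looks flat, show that fragment and the rest separately.

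I'd keep the maximum only to show which antigens are recognised, and add a heatmap showing the fraction of each protein's fragments that are positive. Report positive proteins per child separately from positive fragments per recognised protein, and compare ages within children. Don't treat spots as independent observations, because long proteins get more chances to score and overlapping fragments can share one epitope.

Before calling it broadening, check that the new spots clear the cutoff comfortably and that negative control spots haven't risen with age. If they have, set the threshold against each sample's own controls and recount. Also confirm in the annotation that the spots are distinct fragments rather than replicates, and look separately at any variant-specific surface proteins, whose similarity can cause cross-reaction.

If it survives those checks, you have a useful result: the set of target proteins is largely established by age one, while recognition within them widens by four. That is consistent with epitope spreading over repeated exposure, which any stool infection records could help you test.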